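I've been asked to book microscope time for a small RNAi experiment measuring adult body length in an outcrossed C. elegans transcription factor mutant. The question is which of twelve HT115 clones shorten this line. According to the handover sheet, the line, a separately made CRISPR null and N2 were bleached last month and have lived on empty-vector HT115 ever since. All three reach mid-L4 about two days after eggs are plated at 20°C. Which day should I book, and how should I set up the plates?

Most people would take the routine growth time, add a day to get adults, and book that slot. Before I do the same, I want to be sure the routine time applies to my assay plates.

It can fail when a mutant has only been watched on OP50. An unnoticed second mutation may do almost nothing there, yet slow growth badly on HT115 before any gene is silenced. The copper importer lesion in RB2355 is that sort, and it can stretch development to around double. For a line known only on OP50, I would want a comparison with an independent allele on pure HT115, starting from bleached eggs, because 1% OP50 is enough to blunt the effect.

My timings already come from HT115. Bleaching removed the old food, generations have passed, and the line keeps pace with both the CRISPR null and N2. A delay brought on by this diet would be in plain view. I have no reason to add crosses, copper plates or sequencing, so I'll use the ordinary plan.

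1. I'll seed one batch of RNAi plates with the twelve clones, empty vector and a positive control with an obvious phenotype.
2. On Monday I'll bleach gravid adults and put enough eggs on each plate to measure about 50 animals, keeping everything at 20°C.
3. On Wednesday I'll check stages and note any clone that slows development, since a younger worm would look short for that reason alone.
4. On Thursday, a day after mid-L4, I'll image the adults with the plate labels coded. Any delayed group will be imaged when it reaches the same age past L4.
5. I'll run three independent replicates, compare each clone with the same line on empty vector, and confirm hits in the CRISPR null.

I'm booking Thursday, with a short Friday slot for stragglers.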